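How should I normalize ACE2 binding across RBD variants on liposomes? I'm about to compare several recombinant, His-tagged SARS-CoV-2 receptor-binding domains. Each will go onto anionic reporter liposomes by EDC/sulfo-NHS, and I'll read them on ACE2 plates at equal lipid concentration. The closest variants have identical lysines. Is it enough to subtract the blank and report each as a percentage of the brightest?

No, because direct coupling can take a functional RBD's signal down to background, and normalization cannot recover it. Matching lysines won't protect you: BA.5 goes silent while BA.2 still binds, yet BA.5 works when attached through biotin.

Put the same C-terminal Avi-tag on every variant. Biotinylate with BirA, do three buffer exchanges, and verify labeling by a neutravidin shift on SDS-PAGE. Split one batch of streptavidin liposomes and give each portion an equal amount of RBD. The signal passes through an optimum, so titrate around 100 ng/mL RBD at 1 µM total lipid. Give each variant its own blocker-only wells, and use skim milk if BA.2 is included, as it sticks to BSA.

If you do try direct coupling and get a blank, run that protein uncoupled alongside a working variant in an ACE2 ELISA, using a dilution series and anti-His detection. Binding by both points to the coupling. Continued failure calls for folding and aggregation checks and a fresh prep.

Calculate your percentages from the Avi-tagged panel.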